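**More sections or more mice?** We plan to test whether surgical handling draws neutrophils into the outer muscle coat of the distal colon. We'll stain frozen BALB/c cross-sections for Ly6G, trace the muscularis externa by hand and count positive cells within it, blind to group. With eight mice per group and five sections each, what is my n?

**Best answer:** Replication only helps if you're counting the right thing, and you have a single marker naming cells in a mixed tissue. Any other cell type that makes it can get added to your total. In heart, for instance, blots for the "nerve marker" PGP9.5 mostly report muscle, because grinding pools both sources.

Your sections contain a second source too. Unlike proximal epithelium, distal colonocytes strongly express Ly6G even in healthy mice, so counts that take in the lining require another neutrophil marker and epithelial exclusion. But your traced region lies beyond the submucosa, well away from that lining. However brightly it stains, it won't enter your count.

Keep the stain as planned. Pool the five sections into one value per mouse and analyse with n = 8 per group. Spend any spare effort on additional mice.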